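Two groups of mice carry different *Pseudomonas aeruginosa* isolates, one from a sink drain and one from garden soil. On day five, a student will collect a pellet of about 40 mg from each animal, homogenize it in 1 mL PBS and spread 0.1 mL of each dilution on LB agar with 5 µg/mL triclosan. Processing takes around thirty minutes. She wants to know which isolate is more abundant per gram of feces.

Start with N viable cells per gram. A pellet of mass m, homogenized to volume V and diluted D-fold, delivers Nmv/(VD) cells in plated volume v. If a fraction r form colonies, the expected count is

C = rNmv/(VD).

The usual calculation, CDV/(vm), therefore estimates rN. The apparent ratio between isolates is their true ratio multiplied by r₁/r₂.

Intrinsic triclosan resistance suggests that r equals one. However, half an hour in PBS can prevent viable cells from forming colonies on LB-triclosan. In feces, one strain may read tenfold low or worse while another is unaffected. Recovery also appears to vary with plating density, so r neither cancels nor serves as a fixed correction.

The solution is to bring r near one. Plate the PBS dilutions on Vogel–Bonner minimal agar without triclosan, then apply CDV/(vm). Alternatively, process entirely in cool LB, promptly, after validating this for feces.

The supporting evidence is limited. Check that selective counts match plain LB counts for each PBS-exposed pure isolate, and that uninoculated feces give no background.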